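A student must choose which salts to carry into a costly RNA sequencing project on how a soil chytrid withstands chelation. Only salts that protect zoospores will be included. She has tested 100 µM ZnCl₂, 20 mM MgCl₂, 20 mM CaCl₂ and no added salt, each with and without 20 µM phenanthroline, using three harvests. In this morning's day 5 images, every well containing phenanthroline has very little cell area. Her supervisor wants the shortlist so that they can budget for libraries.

**1. Why should she give the spores four days in plain medium before choosing any salt?**

A salt can preserve life while growth stays blocked. Living and dead spores then occupy similarly tiny areas, so a shortlist drawn today could exclude the very treatments she wants to sequence.

**2. How does she obtain the numbers for her shortlist?**

She replaces the liquid throughout the plates with medium containing no chelator or added salt, making sure spores are retained. On day 9 she images as before and confirms that gains represent sporangia. For each salt and date, she subtracts the area fraction of identically handled phenanthroline-only wells from that of salt-plus-phenanthroline wells. She tests these contrasts in a beta mixed model (metal × chelator × time, with wells nested within harvests as random effects), adjusting for multiple comparisons.

**3. Which salts qualify?**

Any with a reliable advantage qualifies, even if it appears only on day 9. Such late benefits are not established for all chytrids. If nothing regrows, she should retry with less chelator before abandoning the project.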